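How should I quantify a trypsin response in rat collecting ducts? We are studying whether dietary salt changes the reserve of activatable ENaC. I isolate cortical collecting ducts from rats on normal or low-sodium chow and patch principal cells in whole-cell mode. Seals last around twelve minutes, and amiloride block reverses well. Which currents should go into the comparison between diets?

Most people would start by dividing the final current in trypsin by the starting current. In mouse tubules, that can go wrong in two directions. At 20 µg/ml, activation generally tops out within 3–5 minutes and then decays, probably through channel degradation. Meanwhile, spontaneous run-up adds current that you would wrongly attribute to the enzyme.

Those timings come from a single lab's mouse preparation, so run rat pilots with and without trypsin. Then choose one early reading near the peak for both diets.

Assuming three minutes suits your cells, alternate amiloride-free solution and 4 µM amiloride in two-minute cycles for the entire recording. Collect two baseline cycles, the second ending a minute before trypsin enters both lines. Divide the amiloride-sensitive current at +3 minutes by its value at −1 minute. Do exactly the same in other cells using an enzyme-free exchange, separately for each diet. Finally, subtract the appropriate control mean from every treated ratio.

Continue beyond five minutes and overlay the time courses. Real activation should pull away quickly from the slow rise in controls.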